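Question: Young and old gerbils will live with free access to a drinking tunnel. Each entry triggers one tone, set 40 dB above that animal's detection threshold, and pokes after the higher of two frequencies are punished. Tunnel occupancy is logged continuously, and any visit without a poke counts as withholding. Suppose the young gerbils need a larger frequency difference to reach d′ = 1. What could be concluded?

Model answer: Unequal audibility is the usual concern in an age comparison, but the tones are adjusted to each animal's hearing. More important is that the score combines all entries, though they may serve different purposes. Observations that are insensitive to a stimulus drag its average effect toward zero, and the more there are, the further it falls. Likewise, people slow down when a learned sequence of responses is changed, but averaging in later, adapted responses probably hides part of that slowing.

Here the discrimination is expressed in attempts to drink. Mice also make many fleeting visits, probably without seeking water, and counting these as withholding raises false alarms, lowers d′ and overstates thresholds. If young gerbils make more such visits than old ones, restlessness could pass for poor discrimination. That is only a suspicion in this species, but the result alone would not establish a perceptual difference.

To check, plot safe-visit durations for each age, preferably from before conditioning. If brief, pokeless visits form their own peak, choose a cutoff covering it without reference to d′. Exclude shorter visits whatever the tone or response, retain longer pokeless ones, and recalculate. If these visits explain the gap, false alarms should fall and the gap should narrow. Both sets of thresholds must be reported, along with the fraction excluded for each tone, since leaving at once can also be a correct response to the punished tone.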